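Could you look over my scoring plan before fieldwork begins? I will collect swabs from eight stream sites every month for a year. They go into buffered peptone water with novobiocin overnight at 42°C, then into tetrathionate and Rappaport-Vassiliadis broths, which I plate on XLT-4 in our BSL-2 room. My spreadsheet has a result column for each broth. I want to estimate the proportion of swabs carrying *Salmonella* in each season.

A stream swab can give two negative broths even though *Salmonella* will grow from its pre-enrichment. Your spreadsheet therefore needs a third column, for pre-enrichment streaked straight onto XLT-4 on transfer day. Read that plate after 24 and 48 hours at 37°C, and confirm suspects by PCR. Any confirmed isolate makes the swab positive, while "not detected" requires three negative columns.

Broths alone might miss a tenth or more of positives, unevenly across seasons. Evidence is limited, so calculate your own monthly loss by dividing direct-only positives by all positives.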